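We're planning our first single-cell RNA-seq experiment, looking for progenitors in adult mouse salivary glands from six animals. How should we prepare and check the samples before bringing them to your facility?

Bring fresh single-cell suspensions, one per mouse, and rehearse on a spare animal first, because dissociation determines which progenitors you recover. Use the same gland throughout and one sex or a balanced design, since submandibular glands differ markedly between sexes.

Remove fat and lymph nodes, mince finely, and start with about 1 mg/mL each of collagenase II and hyaluronidase, plus 0.1 mg/mL DNase I, for 30 to 45 minutes at 37°C. Follow with five minutes of TrypLE, quench, and strain at 40 µm. Lyse red cells if needed, then wash twice in calcium-free PBS with 0.04% BSA, without EDTA or DNase.

Count with AO/PI, aiming for over 85% viability, under 5% clumps and little debris. Count attached pairs as clumps, since epithelial neighbors can stay joined through straining and sorting, then mimic progenitors by showing two lineages' markers. Below about 75% viability, remove dead cells. Bring ideally 100,000 cells per mouse at 700 to 1,200 per µL, on ice, within 30 minutes.

Target 8,000 to 10,000 recovered cells per animal. For progenitors below about 1%, sort live EpCAM-positive cells, checking in your rehearsal that KRT5-positive basal cells survive. If six preparations would leave cells waiting, book two days with groups balanced across them, or arrange a fixed-cell workflow with us. Save a piece of each gland for validating markers by staining. Our loading-based doublet estimate misses attached pairs, so compare any mixed-lineage cluster with simulated doublets before naming it.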